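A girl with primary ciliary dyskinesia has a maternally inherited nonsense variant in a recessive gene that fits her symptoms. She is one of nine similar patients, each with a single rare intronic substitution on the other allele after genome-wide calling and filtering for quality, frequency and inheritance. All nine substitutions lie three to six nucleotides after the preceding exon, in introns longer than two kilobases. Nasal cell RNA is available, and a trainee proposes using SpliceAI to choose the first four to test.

Question 1. When can ranking intronic variants by SpliceAI leave out strong candidates, and does that concern apply here?

Answer. The concern arises near the acceptor end of an intron. A variant that disrupts a branchpoint can score modestly or zero, so lowering the cutoff does not recover every case. Such variants need their own ranking by overlap with branchpoints mapped 3–100 nucleotides upstream of acceptors, together with a flag for new acceptor dinucleotides between the branchpoint and natural acceptor. These nine substitutions, however, sit at donor positions +3 to +6, roughly two kilobases or more from the acceptor. They cannot alter a branchpoint in that window or the stretch following it. No splice score was used to obtain the list, so none has hidden other candidates.

Question 2. How should the first four be selected?

Answer. The trainee's proposal is sound, because weakening of a donor is a defect that general predictors handle comparatively well. Confirm each position on the transcript expressed in airway cells. Run SpliceAI, and inspect both donor loss and any nearby donor gain. Rank the variants by score, then use phenotype fit and segregation to settle close calls. Assign all four assays from that ranking. There is no reason to run a branchpoint search or to hold slots for its output. Keep the other five for a later round, since a lower score does not prove that a variant is harmless.

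Question 3. How should the chosen variants be tested and interpreted?

Answer. Perform RT-PCR across the neighboring exons in patient and control RNA. Allow for exon skipping and cryptic donor use, and add an intronic primer to detect retention. Sequence the products and, where possible, establish which allele produced them. Remember that nonsense-mediated decay can conceal an abnormal transcript. Finally, combine the RNA finding with phase, rarity and clinical evidence, because altered splicing does not by itself establish pathogenicity.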